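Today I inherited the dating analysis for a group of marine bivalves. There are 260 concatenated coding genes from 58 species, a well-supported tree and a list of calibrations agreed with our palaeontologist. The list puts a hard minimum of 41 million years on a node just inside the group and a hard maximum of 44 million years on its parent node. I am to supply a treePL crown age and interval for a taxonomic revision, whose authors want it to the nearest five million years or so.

Do I need to date several differently processed matrices first? That matters when an age is extrapolated from a distant calibration. The estimate is then roughly the calibration age multiplied by crown depth over calibrated node depth, and alignment or filtering can change that ratio considerably without disturbing the topology.

Here, however, the crown lies between a descendant at least 41 million years old and a parent at most 44 million years old. Since treePL enforces both bounds, any alignment supporting these relationships must put it within that window. Reprocessing could move it by three million years at most, which is finer than the revision needs. One carefully checked alignment will do.

1. I will make the routine checks for contamination, paralogues and badly aligned regions, then root the tree.
2. I will confirm that each calibration is attached to the intended node and that those nodes are well supported.
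3. I will generate 100 bootstrap alignments and estimate their branch lengths on the best topology.
4. I will enter the site count and calibrations in treePL, prime the optimization settings and cross-validate smoothing.
5. I will date the best tree and the replicates, checking that repeated runs agree.
6. I will summarize the crown age with the central 95% of replicate ages, and note whether estimates pile up against either bound.

In the write-up, I will explain that the calibrations largely determine this age, so it is only as sound as their justification, especially that of the maximum. The bootstrap interval describes site sampling given those bounds. I will also confine the claim to this crown, because nodes far from the bracket are less constrained. With that wording settled, I can start the usual run.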